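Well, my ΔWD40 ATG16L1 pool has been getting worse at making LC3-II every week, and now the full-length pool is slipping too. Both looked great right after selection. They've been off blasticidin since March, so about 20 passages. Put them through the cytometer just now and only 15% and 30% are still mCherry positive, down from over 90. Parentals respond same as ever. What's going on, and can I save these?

Your pools have most likely been overtaken by cells that silenced or never carried the transgene, which is common after 20 passages without selection. With only 15% and 30% positive, you're mostly blotting knockout cells, which explains the fading LC3-II.

The best fix is to thaw vials frozen just after selection and keep them in blasticidin. If you have none, these are probably salvageable. Freeze some now, then sort the mCherry-positive cells using the same gate for both lines and grow them in blasticidin. Without a sorter, reselect at your original dose for 7 to 10 days, alongside parentals to confirm killing. If resistance has its own promoter, mCherry-negative cells can survive, so recheck by flow.

Once they recover, blot for ATG16L1 and test LC3-II after starvation with bafilomycin. If the positives respond as they originally did, you're back in business. If they don't, or expression slips despite selection, transduce afresh, ideally with an EF1α promoter and resistance linked to ATG16L1 through an IRES or 2A, since CMV is prone to silencing.

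Bank plenty of vials, check mCherry before key experiments, and go back to the freezer every ten passages or so. I'd also repeat any recent comparisons between the pools, because their unequal drift could look like a ΔWD40 phenotype.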